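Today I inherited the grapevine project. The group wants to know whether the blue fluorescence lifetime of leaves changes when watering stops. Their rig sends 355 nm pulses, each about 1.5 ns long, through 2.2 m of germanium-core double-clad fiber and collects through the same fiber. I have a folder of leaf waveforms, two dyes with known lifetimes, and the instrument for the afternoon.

My first thought is to take the centroid of each trace, but some of that light will be from the fiber. Germanium-doped glass fluoresces in the blue too, so a filter would discard my leaf signal along with it.

What matters is when that light arrives. If the entire length glowed, it would run into the leaf pulse. With light launched into the cladding, though, the glow comes mostly from the entrance. The leaf's light has to wait for the round trip, 2nL/c, which at about 10 ns per meter gives me 22 ns. I should see a burst, a valley and then the leaf. Leaving in a burst worth a tenth of the total would cost about 2.2 ns, and a leaf that merely dimmed would seem to change lifetime.

I will first check that the launch favors the inner cladding and avoids the core. Next I will compare plain water with a leaf to identify the delayed pulse, making sure the burst does not saturate the detector. My gate will begin in the valley, keep the full rising edge, and run for five to seven lifetimes.

After subtracting the constant baseline, I will calculate ΣtI(t)/ΣI(t) − t₀ from the gated signal I(t). The first dye gives me t₀ in every channel, as its gated centroid less its known lifetime. The second dye will be my independent test. I will also back the tip away from a leaf to see that its lifetime stays put.

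The approach rests on one setup, and I cannot assume mine matches it. Water must be flat inside my gate. If it is still decaying, perhaps because our detector is slow, I will add fiber or subtract the water trace. I also need to look for fluorescent adhesive or sheathing at the tip, whose light would arrive together with the leaf's.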